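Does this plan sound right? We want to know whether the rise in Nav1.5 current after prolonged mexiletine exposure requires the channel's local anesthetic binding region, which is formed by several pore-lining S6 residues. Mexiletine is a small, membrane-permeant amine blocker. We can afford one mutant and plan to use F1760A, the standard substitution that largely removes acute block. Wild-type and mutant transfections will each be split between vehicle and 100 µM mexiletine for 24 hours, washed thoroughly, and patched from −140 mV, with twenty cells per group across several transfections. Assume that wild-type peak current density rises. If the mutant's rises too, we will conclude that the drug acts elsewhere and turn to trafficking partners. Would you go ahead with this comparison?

I need to work out whether a rise in the mutant would really mean that the drug acts elsewhere. Leftover blocker seems a minor worry, since thorough washing should remove it and any remainder would reduce current. A shift in inactivation could imitate a change in channel number, but holding at −140 mV should restore nearly full availability. Different baseline expression is largely handled by giving each construct its own vehicle group.

The weak step is treating loss of acute block as loss of binding. F1760A removes one side chain from a pocket formed by several. From what I know of this channel, that phenylalanine is especially important for high-affinity, use-dependent block, while weaker drug interactions survive its removal. Mexiletine could still sit in the cavity and stabilise the protein without blocking it efficiently.

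The exposure makes that plausible. A permeant amine at 100 µM has a whole day to reach newly made channels in internal membranes, where there is little voltage to keep them in the low-affinity resting state. If the mutation weakened binding from, say, 10 to 200 µM, a third of channels would still be occupied. That might suffice to assist folding or export. Wild type and mutant could then both rise through the very region I had declared irrelevant, and twenty cells per group would only make the mistake look convincing.

I cannot be sure that residual binding would sustain the rise, but the risk is too large to redirect a project on that outcome. With only one construct available, I want to disable more of the pocket. Y1767 is, as I recall, the other main aromatic contact, and both substitutions fit in one mutant.

So I would not proceed with F1760A alone. I would make F1760A/Y1767A, first confirming that it gives measurable current with little block at 100 µM even after depolarisation, and then run the planned comparison. Losing the rise would support a requirement for the region. A persisting rise would make another site more credible, though still short of proving it.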